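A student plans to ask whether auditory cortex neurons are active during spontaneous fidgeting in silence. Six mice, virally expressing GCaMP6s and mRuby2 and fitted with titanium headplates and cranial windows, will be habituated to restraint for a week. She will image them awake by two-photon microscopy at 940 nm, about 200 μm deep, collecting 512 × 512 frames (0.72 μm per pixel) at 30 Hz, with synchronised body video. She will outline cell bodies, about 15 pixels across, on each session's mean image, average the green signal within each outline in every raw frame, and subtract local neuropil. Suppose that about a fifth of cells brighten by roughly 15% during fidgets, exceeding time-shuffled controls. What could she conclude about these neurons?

Two-photon microscopy samples a thin optical section, and a fixed outline reports whatever lies inside it in each frame. A headplate holds the skull, but the brain can still shift by a few micrometres when a mouse moves. These cell bodies are only about 11 μm wide, so such shifts can bring a cell further into focus or carry brighter structures into its outline, readily changing the signal by 15%.

Her frames are unregistered, and the displacement happens precisely during fidgets. Shuffling shows only that brightness and fidgeting coincide, which motion also predicts, and neuropil subtraction cannot restore a displaced cell.

She therefore could not yet conclude that these neurons are active during fidgeting. She should register the frames using mRuby2, redraw the outlines and extract both colours. Because mRuby2 is insensitive to calcium, changes in red reveal remaining motion, including focal shifts that registration cannot fix. Green transients that survive correction, lack a red counterpart and decay over a second or so would support real activity.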